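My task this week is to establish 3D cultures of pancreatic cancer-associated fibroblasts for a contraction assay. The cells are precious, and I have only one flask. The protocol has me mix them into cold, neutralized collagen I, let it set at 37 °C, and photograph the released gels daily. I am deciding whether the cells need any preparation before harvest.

I should harvest and embed them directly, as written. Extra preparation matters when fragile stromal cells are photocured with LAP and 405 nm light, which can kill them, apparently through radicals. There I would give two hours of 5 mM N-acetylcysteine and wash it away first. My collagen assembles on warming at neutral pH, with no radical chemistry, so that treatment has nothing to counter. I will keep the mixture cold, dispense equal cell numbers, add medium once it sets, and track gel area with our normal viability check.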